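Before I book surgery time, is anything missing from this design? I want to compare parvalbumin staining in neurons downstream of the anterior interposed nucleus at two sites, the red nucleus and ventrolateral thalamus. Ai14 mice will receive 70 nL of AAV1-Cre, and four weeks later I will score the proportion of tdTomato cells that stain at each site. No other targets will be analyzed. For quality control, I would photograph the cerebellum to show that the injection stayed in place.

Run the experiment as designed, with a contained injection as your anatomical check. Conventional tracers have long established heavy cerebellar input to both the red nucleus and ventrolateral thalamus, and you are asking about nothing else.

Extra controls become necessary when someone uses this preparation to propose a new target that also receives parabrachial input, such as reuniens. Some parabrachial neurons tend to pick up AAV1-Cre directly, however neat the cerebellar photograph, so that kind of claim needs separate confirmation. Your comparison makes no such claim.

Spend the effort on scoring. Photograph the full extent of each injection, then stain sections from both contralateral targets in the same batch, using a far-red secondary antibody. Mark tdTomato somata with the parvalbumin channel hidden. Reveal that channel and judge overlap in thin optical sections, so that stained terminals around a cell are not mistaken for stained cytoplasm. For each mouse and region, divide double-labeled somata by all tdTomato somata, and compare the paired proportions.

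You can book the surgeries without adding a second tracer.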